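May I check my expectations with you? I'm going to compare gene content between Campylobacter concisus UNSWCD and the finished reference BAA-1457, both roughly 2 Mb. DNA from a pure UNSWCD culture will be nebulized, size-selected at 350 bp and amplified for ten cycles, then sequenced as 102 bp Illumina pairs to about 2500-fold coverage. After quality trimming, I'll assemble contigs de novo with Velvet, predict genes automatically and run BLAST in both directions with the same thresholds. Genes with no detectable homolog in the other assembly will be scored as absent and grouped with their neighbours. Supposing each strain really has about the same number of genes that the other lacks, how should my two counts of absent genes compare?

The asymmetry to consider is that one genome is finished and the other is a draft. Anything lost from the draft will look like a gene unique to BAA-1457, with no matching error in the other direction. To skew your comparison appreciably, though, dozens of genes would have to vanish so completely that BLAST found no trace of them.

Short-read assembly relies on reasonably even coverage and mostly unique sequence, and this organism suits it. The genome is small, and its GC content, a little under 40%, is far from the extremes at which ten PCR cycles cause serious dropout. At 2500-fold coverage, even a region underrepresented a hundredfold retains about 25-fold. Contigs will break at rRNA operons, insertion sequences and other repeats, but collapsed repeats usually leave a copy to hit, and split genes usually leave detectable fragments. Losing whole clusters of unique genes this way is unlikely.

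The depth itself can trouble Velvet, because recurring read errors clutter the graph. That is readily handled with a suitable coverage cutoff or by subsampling to roughly 100-fold, and a badly fragmented assembly would be obvious. Automatic gene prediction may also miss or split a few genes, but searching against the other assembly's nucleotide sequence prevents missed annotations from becoming absences.

I would expect your two counts to be about equal, perhaps with a small excess of reference genes scored as absent from UNSWCD. Large blocks of neighbouring absent genes will most likely be real differences, such as islands, prophages or plasmids. For any cluster you want to emphasise, map the full read set to BAA-1457: essentially no coverage across the cluster, with normal coverage on its flanks, would confirm the absence independently of the assembly.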